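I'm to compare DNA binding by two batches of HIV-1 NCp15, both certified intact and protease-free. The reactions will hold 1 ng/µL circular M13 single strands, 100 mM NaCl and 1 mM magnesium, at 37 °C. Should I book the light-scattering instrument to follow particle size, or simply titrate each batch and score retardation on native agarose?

Protein breakdown would be the obvious concern, but the certification covers it. What makes me pause is using a loose coil's mobility to report binding. A protein that pulls such a coil tight can make it travel faster, so that a search for slow bands misses the complex. Mature NCp7 does this to dilute circles in this very buffer.

That requires compaction strong enough to outweigh the extra mass and neutralised charge. My protein is the precursor, NCp15, which coats these circles and retards them. A slower band is therefore the right thing to score, and sizing adds nothing I need. I'll run matched titrations beside free DNA and compare how much of each batch it takes to retard the band.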